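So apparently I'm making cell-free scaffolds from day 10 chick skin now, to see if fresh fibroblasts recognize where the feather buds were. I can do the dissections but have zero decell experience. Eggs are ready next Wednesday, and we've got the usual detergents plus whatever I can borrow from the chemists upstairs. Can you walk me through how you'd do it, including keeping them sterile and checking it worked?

Embryonic matrix can collapse without its cells, blurring your bud pattern, so I'd crosslink briefly with EDC first. Then use Triton and DNase, since SDS could strip the cues you're testing. EDC is unproven for this tissue and detergent and might mask cues, so leave half uncrosslinked. Treat these as starting conditions.

Dissect dorsal skin in cold PBS, lay it dermis down on membrane inserts, notch a corner and photograph the buds as your map. Loosen the epidermis in double-strength calcium- and magnesium-free saline with 0.25% EDTA on ice for 10 to 20 minutes, then peel it off.

Rinse out the EDTA, which consumes EDC, with saline. Rock for 5 minutes at room temperature in fresh 5 mM EDC in 0.1 M MES, pH 4.7, then rinse well.

Rock gently in 0.5% Triton X-100 at room temperature, comparing 2, 6 and 16 hours. Rinse, then give DNase I (50 U/mL with magnesium and calcium) an hour at 37°C. Wash in six PBS changes over three days at 4°C. If cells remain, add 30 minutes of 0.05% SDS before the Triton.

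For sterility, wipe eggs with 70% ethanol, work in the hood, filter solutions and add pen/strep and amphotericin to washes. Incubate a spare scaffold in antibiotic-free medium for a week to check.

Compare both sets with untreated skin, looking for no nuclei on DAPI, uncollapsed matrix without trapped cytoplasm on H&E and retained bud pattern with tenascin-C staining. Soak overnight in medium, seed labeled fibroblasts at about 20,000 per cm², and check live/dead at 24 hours. Image early and at 72 hours, since cells settling into dips can mimic recognition.

Order DNase, inserts and antibody now. Ask the chemists for EDC hydrochloride and MES.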